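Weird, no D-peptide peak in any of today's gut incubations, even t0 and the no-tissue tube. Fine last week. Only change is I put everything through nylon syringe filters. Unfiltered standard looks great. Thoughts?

Your peptide is most likely sticking to the nylon. Losing it at t0 and without tissue points to sample handling, and the good standard largely clears the instrument. To confirm, run standard in incubation buffer at your working concentration three ways: untreated, nylon filtered and centrifuged only.

1. If only the filtered portion disappears, it's membrane binding. Skip filtration and spin quenched samples at about 15,000 g for 10 minutes at 4 °C. If you must filter, try small, low-binding PVDF or PES filters, discard the first few drops and check recovery at your lowest concentration, where losses are worst.

2. If the centrifuged portion drops too, the peptide is precipitating or aggregating. Check the buffer pH and try a lower concentration.

3. If all three look fine, repeat with your quench included, since strong organic solvent or acid can precipitate peptides. If that also passes, check today's dosing solution for a missed addition or dilution error.

Any unfiltered leftovers can simply be spun and injected, so you may not have lost the day. Keep the used filters too, as rinsing one with 50% acetonitrile containing 0.1% formic acid may release the peptide. That would show where it went, but recovery won't be quantitative, so repeat any incubations for which you only have filtrate.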